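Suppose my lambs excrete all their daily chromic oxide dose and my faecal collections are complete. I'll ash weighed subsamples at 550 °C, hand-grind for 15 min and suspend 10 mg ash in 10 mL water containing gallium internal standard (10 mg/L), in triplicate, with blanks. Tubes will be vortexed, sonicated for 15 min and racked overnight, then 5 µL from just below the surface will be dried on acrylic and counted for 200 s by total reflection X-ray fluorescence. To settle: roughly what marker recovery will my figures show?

Quantification against gallium cancels variation in droplet volume and counting geometry, but only if the droplet contains chromium and gallium in the same proportion as the tube. Gallium is added in solution, whereas chromic oxide largely survives ashing as insoluble particles with a density of about 5.2 g/cm³. The main risk is therefore separation during standing.

By Stokes' law, a 1 µm particle sinks roughly 8 mm per hour, and even a 0.3 µm particle falls about a centimetre overnight. Most of the marker would need to be around 0.1 µm or smaller, and remain unclumped, to stay near the surface. Hand-grinding and sonication will not achieve that. Some gallium may adsorb to settling ash, but there is no reason for its loss to match that of chromium. Triplicates could agree well while sharing the bias, and blanks would not reveal it.

Apparent recovery will be far below 100%, probably around a tenth or less as a rough estimate. The exact figure depends on the finest particles and any soluble chromate formed during ashing. Each tube should be vortexed immediately before withdrawing the 5 µL, with recovery checked using marker-free faeces spiked with chromic oxide before ashing.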